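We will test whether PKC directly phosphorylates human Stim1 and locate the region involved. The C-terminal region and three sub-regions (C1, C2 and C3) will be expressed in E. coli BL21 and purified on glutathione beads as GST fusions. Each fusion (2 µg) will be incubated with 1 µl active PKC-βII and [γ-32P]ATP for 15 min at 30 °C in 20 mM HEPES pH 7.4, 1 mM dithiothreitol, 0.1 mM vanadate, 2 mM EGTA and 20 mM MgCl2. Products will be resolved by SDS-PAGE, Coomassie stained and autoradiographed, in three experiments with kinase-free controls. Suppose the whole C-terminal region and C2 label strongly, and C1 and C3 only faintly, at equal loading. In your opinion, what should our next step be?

Your next step should be to identify the phosphorylated residues in C2. The result would support direct phosphorylation of the Stim1 C-terminal region by PKC-βII in vitro, with the main site or sites in that segment.

Labelling of GST is a natural question with fusion substrates, but it cannot reasonably explain this pattern. C1 and C3 carry the same tag and were loaded equally, yet label only faintly. Their signal sets an approximate ceiling on the tag's contribution, and differences in fusion size would change the molar amount of GST only modestly. The faint bands could be background or minor sites, but neither possibility alters the assignment to C2. The kinase-free controls, if blank, also exclude labelling by a co-purifying bacterial activity.

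I would phosphorylate C2 with unlabelled ATP and map the sites by tandem mass spectrometry, paying particular attention to serines and threonines near basic residues. Then replace the candidates with alanine, singly and in combination, and repeat the radiolabelling assay alongside wild type at equal loading. Make the informative substitutions in the whole C-terminal region too, since loss of most of its signal would establish that they are the principal sites in the larger protein. With those residues identified, you can compare wild-type and mutant full-length Stim1 in cells after PKC activation or inhibition to see whether the same sites are used there.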